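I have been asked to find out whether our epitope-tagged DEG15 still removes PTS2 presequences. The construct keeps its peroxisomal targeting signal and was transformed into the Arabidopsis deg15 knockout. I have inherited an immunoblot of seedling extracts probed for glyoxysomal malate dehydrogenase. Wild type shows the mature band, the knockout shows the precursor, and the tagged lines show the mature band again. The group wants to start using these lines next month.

Can I take that mature band at face value? I would hesitate if someone had mixed purified enzyme with this precursor in a tube. Its junction is so susceptible that unrelated proteases, or DEG15 acting as a general protease, give the mature product too. A claim about such a preparation would need thiolase and citrate synthase precursors behind it.

Here, though, the cutting happened inside seedlings, where maturation of malate dehydrogenase depends on DEG15. The knockout lane confirms that the plant's other proteases leave the precursor standing. The ordinary reading of a complementation blot therefore holds, and I have no reason to set up reactions with translated substrates.

I will check that loading is comparable, align the restored band with the wild-type band, and record how much precursor remains in each line. Then I will choose the lines closest to wild type for bulking seed. My report will say that tagged DEG15 restores processing of this PTS2 protein in plants, and that the group can go ahead.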